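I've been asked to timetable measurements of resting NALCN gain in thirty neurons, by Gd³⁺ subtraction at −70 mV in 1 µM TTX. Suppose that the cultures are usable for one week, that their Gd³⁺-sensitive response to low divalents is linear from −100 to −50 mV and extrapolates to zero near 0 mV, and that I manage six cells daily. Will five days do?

Voltage-gated sodium current needn't trouble me with TTX present. Still, I'm apportioning a response with one inhibitor, which fails if a second contributor is also sensitive. Catalase can overstate peroxide's share of honey's antibacterial action that way, by also weakening methylglyoxal.

In neocortical neurons the extra contributor is probably an outward current that masks NALCN at rest, forcing a rough extrapolation from −100 mV. But that would bend the current–voltage relation and pull reversal well below 0 mV. Mine is straight and points to NALCN's own reversal, so direct measurement is adequate. I'll book five days and record all thirty cells at −70 mV.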